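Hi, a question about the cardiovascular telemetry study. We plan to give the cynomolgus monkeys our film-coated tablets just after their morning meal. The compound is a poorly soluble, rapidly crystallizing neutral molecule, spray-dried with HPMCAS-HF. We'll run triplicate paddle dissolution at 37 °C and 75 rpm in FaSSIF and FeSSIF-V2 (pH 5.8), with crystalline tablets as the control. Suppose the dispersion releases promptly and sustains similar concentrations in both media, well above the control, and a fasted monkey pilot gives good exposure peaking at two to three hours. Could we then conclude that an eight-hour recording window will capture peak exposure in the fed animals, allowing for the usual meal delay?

An eight-hour window works only if a meal delays absorption by a few hours at most. The crystalline control and sustained concentrations would show that the dispersion generates supersaturation and resists precipitation in intestinal media. The fasted pilot would confirm that it releases in a monkey. Since the compound is neutral, changes in its own ionisation are not a concern.

The polymer, however, does more than inhibit crystallisation. HPMCAS is an enteric material, and HF is the grade that needs the highest pH to dissolve, nominally around 6.8. Prompt release at pH 5.8 would argue against a simple failure to release in the fed intestine, although these buffers can dissolve enteric polymers faster than intestinal bicarbonate does. More importantly, neither medium represents the stomach. In acid, a tablet rich in undissolved HPMCAS may remain a coherent mass after its film coat has gone, depending on its polymer content and disintegrant.

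That matters much more after food. A fasted stomach clears large objects with its periodic housekeeping contractions, so even an intact tablet could produce a peak at two to three hours. A fed stomach passes liquids and small particles but retains large pieces until the fasting pattern returns. An intact tablet could therefore wait many hours, and longer if further food or treats are given. The usual meal delay, which applies to drug dispersed in the meal, would then be an underestimate. Prolonged warm hydration could also let this rapidly crystallising compound begin to crystallise before release.

All the supposed results could thus be obtained with a tablet that peaks after eight hours in fed animals. They do not establish that it will, but missing the peak is a real risk and could give false cardiovascular reassurance. The window should be set from a small fed pharmacokinetic pilot, using the same tablets and feeding schedule and sampling through 24 hours.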